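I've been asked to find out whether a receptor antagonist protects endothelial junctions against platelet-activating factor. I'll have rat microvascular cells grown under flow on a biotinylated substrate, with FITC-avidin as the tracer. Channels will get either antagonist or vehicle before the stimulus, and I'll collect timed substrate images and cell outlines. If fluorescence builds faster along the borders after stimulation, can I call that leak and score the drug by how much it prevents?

First I should ask whether this probe reports on junctions. The troublesome one in this preparation is the streptavidin quantum dot. Its resting apparent permeability is some four times avidin's, and it remains unclear whether that signal comes from dots that crossed or dots held by cells. But my tracer is avidin, an albumin-sized protein. Faster accumulation along borders after an inflammatory stimulus means junctional leak, so I can use the ordinary interpretation.

Here is what I'll do.

1. I'll check in cell-free channels that fluorescence rises linearly with tracer and that the coating won't fill up during a run. A saturated coating would flatten the curve and hide leak.
2. I'll pretreat matched channels with antagonist or vehicle, keeping flow and camera settings identical.
3. I'll perfuse 0.09 µM FITC-avidin in Ringer's solution with 1% albumin and note the luminal intensity.
4. For the baseline, I'll image the substrate at 2-minute intervals over 20 minutes. Each image needs a quick tracer-free flush so that free avidin doesn't count as deposit.
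5. I'll add 10 nM platelet-activating factor and repeat the series, leaving some channels unstimulated to reveal drift.
6. I'll fit the accumulation slope for each period, divide by luminal intensity, and multiply by channel volume over wall area. That gives permeability before and after stimulation.
7. I'll lay the deposits over the cell outlines. I expect very little at rest and lines along the junctions in stimulated vehicle channels.

I'll repeat this with independent cultures and compare each channel with its own baseline. Comparing the baselines will also tell me whether the antagonist disturbs the barrier by itself.

The plan can go ahead as proposed. I'll read faster border accumulation as junctional leak, and score protection as the reduction in that rise relative to vehicle.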